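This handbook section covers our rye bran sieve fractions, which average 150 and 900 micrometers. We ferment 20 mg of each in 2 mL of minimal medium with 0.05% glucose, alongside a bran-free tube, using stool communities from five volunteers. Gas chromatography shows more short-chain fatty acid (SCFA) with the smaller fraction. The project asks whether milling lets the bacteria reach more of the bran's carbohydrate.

1. Run inert beads before answering. Bran alone confounds food with physical presence, and indigestible particles can lift SCFA slightly. Expect fine beads to beat coarse beads, and coarse to beat none.
2. Weigh washed 150 and 900 micrometer glass beads at 0, 20, 100 and 500 mg per tube, to separate diameter from dose.
3. Feed the entire bead series equally, because unfed cultures make too little acid to show a difference. Use 5% glucose, where the effect can persist for 24 hours, and also a level that matches the bran's yield.
4. Add 1% overnight culture from each volunteer and hold anaerobically at 37°C for 24 hours beside fresh bran tubes, keeping comparisons paired.
5. Model SCFA ~ bead size + bead mass + (1 | donor). Other groups' findings are inconsistent, so we need our own estimate.
6. Compare size effects at similar surface area, using 6 × mass / (density × diameter) for spheres. A 500 mg bead effect cannot be subtracted directly from a 20 mg bran effect.
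7. Check sterile and inoculated pH and a second bead material, since leached alkali could mimic the pattern.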